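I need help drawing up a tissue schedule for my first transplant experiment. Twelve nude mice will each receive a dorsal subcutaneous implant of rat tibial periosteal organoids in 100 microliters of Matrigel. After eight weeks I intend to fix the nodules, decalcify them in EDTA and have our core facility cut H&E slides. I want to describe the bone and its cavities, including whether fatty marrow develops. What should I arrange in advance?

Arrange frozen sections before the core embeds anything. In this graft system, clear vacuoles mimic marrow fat on H&E while staining negative for perilipin and Oil Red O. They are probably leftover Matrigel, though that is only an inference, and they could hold lipid that the stains miss.

1. Divide each fixed nodule and reserve one part for freezing. Keep that part out of ethanol, xylene and other lipid solvents, including during storage. This step matters most, since extracted lipid cannot be recovered.
2. Collect fatty marrow, for example from an adult rat's distal tibia. Give it the same fixation, EDTA treatment and freezing as the grafts, so that you can tell whether your handling and stains work.
3. Order a perilipin antibody that recognizes both rat and mouse.
4. Cut adjacent frozen sections of graft and control. Stain one for perilipin and the next with Oil Red O.
5. Read the control first. If it fails, review processing and repeat. Do the same if graft vacuoles show perilipin without lipid.
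6. Report vacuoles with both markers as adipocytes. For lipid alone, consider oil cysts or fat necrosis. Report those with neither as non-adipocytic spaces. These stains cannot identify gel, so that name requires showing matrix inside.
7. Use a donor marker such as RT1a before attributing adipocytes to the organoids, because most cavity cells come from the host.

If a nodule ends up entirely in paraffin, skip Oil Red O and stain for perilipin beside a paraffin-processed control. Positive rims still identify adipocytes, while a negative result leaves oil cysts possible. For any specimen with only H&E, write "clear vacuolar spaces of undetermined identity" and make no claim of fat formation.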